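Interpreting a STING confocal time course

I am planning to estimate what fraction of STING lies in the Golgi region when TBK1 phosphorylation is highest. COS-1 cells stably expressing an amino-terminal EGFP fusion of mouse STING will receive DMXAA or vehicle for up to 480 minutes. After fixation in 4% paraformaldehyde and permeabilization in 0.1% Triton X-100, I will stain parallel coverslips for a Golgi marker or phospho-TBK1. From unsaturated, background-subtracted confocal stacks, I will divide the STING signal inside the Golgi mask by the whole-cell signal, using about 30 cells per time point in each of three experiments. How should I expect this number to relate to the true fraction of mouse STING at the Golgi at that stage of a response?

Your number should be a reasonable estimate of the fraction of mouse STING in the Golgi region of these cells at that stage. Expect a low value with vehicle, when STING is spread through the endoplasmic reticulum, and a much higher one around the phospho-TBK1 peak, probably within roughly the first hour or two. Later, STING moves on to endosomes and lysosomes and is degraded.

The ratio works because each fusion molecule carries one fluorophore, so unsaturated, background-subtracted intensity is approximately proportional to the amount of protein. EGFP detection does not depend on antibody access, and STING is a membrane protein that is well retained by paraformaldehyde fixation before mild permeabilization. Summing the whole stack counts the entire cell, while any uniform loss of fluorescence cancels in the division.

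Could a tag as large as EGFP leave you following an inactive protein? It would have to obstruct ligand binding, exit from the endoplasmic reticulum or TBK1 recruitment. DMXAA binds the cytosolic ligand-binding domain, and TBK1 and IRF3 dock on the carboxy-terminal tail, which your amino-terminal fusion leaves free. Your design also displays function directly. DMXAA is selective for mouse over primate STING, so a drug-induced rise in phospho-TBK1 in these monkey cells reports signalling by the introduced protein. An inactive fusion would give you no peak at which to make the measurement.

Choose the peak time from the phospho-TBK1 coverslips, calculate the Golgi fraction for each cell on the matching coverslips, and average within each experiment. Report the mean and spread of the three experiment means, alongside vehicle, as the fraction of STING in the Golgi region at peak TBK1 phosphorylation.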